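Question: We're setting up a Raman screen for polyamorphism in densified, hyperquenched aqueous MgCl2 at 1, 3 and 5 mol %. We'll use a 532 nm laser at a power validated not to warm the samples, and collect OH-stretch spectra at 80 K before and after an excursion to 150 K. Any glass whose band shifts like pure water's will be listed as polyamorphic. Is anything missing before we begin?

Best answer: Laser heating would normally top the list, but your validated power disposes of it. Consider instead that nothing is observed while the sample is actually changing. Pressure leaves extra density frozen into a glass, and warming can let it drain away continuously. The net structural change may look very like a conversion between two distinct forms.

Your OH band reports that the hydrogen-bond network has opened, whichever way it got there. The saltier samples could therefore join your list undeservedly. Hyperquenched LiCl at about 6 mol % appears to fool X-ray comparisons like this, probably because it starts to flow close to water's conversion temperature. Not all groups find the same behavior, and I can't give you a threshold for MgCl2, so you'll have to measure one.

Before listing anything, find out whether the dense and expanded forms have different glass transitions. Extend the series with a concentrated reference, and pressure-anneal the samples along with pure water. In a calorimeter, heat each just beyond the first exotherm, avoiding crystallization, then anneal, cool and repeat. Half an hour near 128 K is a starting point borrowed from LiCl.

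A separate, lower transition on first heating argues for polyamorphism. A single large one on both heatings, like the reference's, argues for relaxation, though the second heating by itself proves neither. Cross-check with diffraction roughly every 2 K, where a jump with coexisting halos would support conversion. Until then, report the band shifts and mark the mechanism as provisional.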